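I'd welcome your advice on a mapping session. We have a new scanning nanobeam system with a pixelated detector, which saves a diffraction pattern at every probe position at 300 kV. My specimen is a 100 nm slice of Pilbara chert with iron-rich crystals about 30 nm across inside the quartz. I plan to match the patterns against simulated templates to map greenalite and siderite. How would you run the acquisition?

Normally you would scan at minimal dose and mask the quartz reflections, but your probe crosses both host and inclusion, so double-diffraction spots remain to mislead the matching. Quartz amorphizes faster than either mineral, so take a reference scan, then flood the field with a spread beam. Dose limits are unmeasured, so rehearse on a spare area. When the quartz spots yield to a halo near 4 Å and the inclusions still diffract sharply, acquire your map. Accept greenalite where edge-on plates show the 7.2 Å basal spacing plus the roughly 23 Å superlattice, which requires resolving 0.43 nm⁻¹.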